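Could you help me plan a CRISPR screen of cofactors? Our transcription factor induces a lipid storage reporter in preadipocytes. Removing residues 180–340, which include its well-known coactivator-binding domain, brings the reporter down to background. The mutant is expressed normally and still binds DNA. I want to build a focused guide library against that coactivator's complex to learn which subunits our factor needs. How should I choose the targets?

Hold the library order, because so far you know only that this mutant is inactive. Removing about 160 residues can disable an intact neighboring element, which might recruit a different complex. Normal expression and DNA binding do not exclude that.

First, cover 180–340 and both flanks with consecutive deletions of 10 to 25 residues. In parallel, truncate the same isoform from each end to find the smallest active fragment, keeping a means of binding the reporter. Score each construct within one experiment as (mutant − empty vector)/(wild type − empty vector).

An inactive tile inside 180–340 supports your assignment. If only a flanking tile fails, and a fragment containing that flank works without the domain, reassign the activity to the flank.

Next, refill each essential tile with scrambled or unrelated residues of equal length. Recovery suggests a spacer, whereas continued failure suggests that the sequence matters.

Finally, choose complexes whose binding sites match the required sequence, and test several small mutations that disrupt their binding. If induction survives confirmed loss of binding, that complex is a poor basis for your library.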